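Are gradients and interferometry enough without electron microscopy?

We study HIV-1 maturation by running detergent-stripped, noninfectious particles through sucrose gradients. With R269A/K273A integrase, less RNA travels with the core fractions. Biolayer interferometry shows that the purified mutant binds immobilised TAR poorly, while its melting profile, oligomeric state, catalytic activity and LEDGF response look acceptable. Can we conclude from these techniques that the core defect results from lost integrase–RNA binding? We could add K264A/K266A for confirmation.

Accepted answer: Your limitation comes from the mutation, so it applies to gradients just as it does to microscopy. The RNA-binding residues of integrase's C-terminal domain also engage a host protein, INI1/SMARCB1. Your mutant damages both contacts to a comparable extent. K264A/K266A does too, at least in the isolated domain, so adding it repeats the ambiguity. A stable, active protein that binds LEDGF can still have lost INI1.

The essential addition is an INI1 measurement beside the RNA one.

First, prepare INI1 residues 183–304 with a His-SUMO tag. Trimming it to 183–265 costs much of the binding.

Second, test GST fusions of the C-terminal domain against that protein and biotinylated TAR. Parallel Alpha assays are the established format, so validate any interferometry version with the controls below. Pick subsaturating concentrations from a wild-type series and use approximately 100 mM NaCl. Raising salt to 500 mM to clean up your sensors would weaken RNA binding and spare INI1, distorting the comparison.

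Third, compute (mutant − background)/(wild type − background) for each ligand. W235F should keep both interactions, and W235E should lose both.

Fourth, let each ligand compete against the other for the wild-type domain. Four-parameter dose-response fits should give similar IC50 values, with an unrelated RNA hairpin competing weakly. Those numbers depend on your setup and are not dissociation constants.

Fifth, verify by co-immunoprecipitation with full-length integrase, then probe equal particle loads for INI1. Its incorporation is lost with W235E or R228A, making either a useful reference.

Selectivity means that RNA binding drops while INI1 binding stays close to wild type and W235F, within replicate variation. No substitution tested so far achieves that, and knocking out INI1 is no shortcut because particle production suffers. Without independent evidence, conclude that this surface is needed for normal core behaviour in your gradients. RNA, INI1 or another partner could be responsible.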